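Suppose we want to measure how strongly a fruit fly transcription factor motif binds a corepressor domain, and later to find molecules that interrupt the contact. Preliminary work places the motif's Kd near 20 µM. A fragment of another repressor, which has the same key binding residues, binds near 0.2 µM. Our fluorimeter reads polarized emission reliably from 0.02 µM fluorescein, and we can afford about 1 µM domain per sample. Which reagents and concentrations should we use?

Begin with the origin of the signal. Free tracer tumbles quickly and bound tracer slowly. If binding leaves brightness unchanged, the anisotropy is r = r_free + f × (r_bound − r_free), where f is the fraction bound. Displacement can therefore remove only as much signal as f provides.

Mass action gives free protein as Kd × f/(1 − f). Bound protein adds f × L, where L is total tracer, so total protein is P = Kd × f/(1 − f) + f × L.

Labeling the motif itself gives f of about 0.05 at 1 µM domain, assuming the conjugate even dissolves. Reaching 0.5 takes 20 µM, which consumes protein and soaks up inhibitor. The other fragment needs only 0.21 µM. Since any competitor for the site lowers f by lowering free protein, nothing requires the tracer to be the motif we care about. The procedure follows.

1. Survey the partners for a shared site, using key residues, interface mutations and motif swaps.
2. Label the tightest one likely to stay soluble, here the repressor fragment with its established boundaries. Leave the motif unlabeled.
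3. Verify solubility, measure the tracer's Kd on a construct with an exposed site, and calculate P for f = 0.5.
4. Titrate the motif to about 400 µM, twenty times its expected Ki. Require a sigmoidal fall toward r_free, which tests the shared site and establishes the positive control.
5. Fit the full equilibrium. At total competitor I, free protein is p = Kd × f/(1 − f), bound competitor is B = P − p − f × L, and Ki = p × (I − B)/B. The IC50 exceeds this value.
6. Check affinities without labels, but set concentrations from the fluorescence curve and revalidate them in plates with DMSO.
7. Confirm inhibitors against the transcription factor by pull-down. These equations describe mutual exclusion and do not establish identical contacts, so compounds selective for the motif may be missed.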